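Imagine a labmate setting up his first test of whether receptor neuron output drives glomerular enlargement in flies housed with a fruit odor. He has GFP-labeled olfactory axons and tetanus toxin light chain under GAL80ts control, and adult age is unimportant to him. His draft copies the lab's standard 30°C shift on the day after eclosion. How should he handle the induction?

His draft risks confusing injury with silencing, because the toxin can damage these axons even in adults. Limited anecdotal experience suggests that older flies and cooler shifts fare better. He could keep adults at 17°C for eight days, then use 27.5°C for roughly four days of odor or air, alongside inactive-toxin controls. This is workable but does not guarantee healthy axons, so he must score their integrity and raw glomerular volume blind. He should settle on the mildest shift that projection neuron imaging shows to block output.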